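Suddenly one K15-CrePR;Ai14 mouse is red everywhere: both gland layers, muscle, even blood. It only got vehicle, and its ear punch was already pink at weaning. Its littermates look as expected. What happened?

That mouse almost certainly inherited an Ai14 allele that had already lost its stop cassette. If a parent carries both CrePR and Ai14, occasional ligand-independent activity in its germline can recombine the reporter in a sperm or egg, and the resulting pup is red in every tissue. The pink ear at weaning fits, and normal littermates are expected because only some gametes are affected.

The next possibility is leaky recombination in the very early embryo, which usually leaves a mixture of red and unlabeled cells. Less likely is a stray pup or a parentage mix-up involving a ubiquitous Cre or red reporter line, so check the cage cards. Accidental RU486 exposure wouldn't explain red muscle and blood.

To distinguish these, run ear DNA with primers flanking the stop cassette, alongside reactions for the intact cassette and Cre. Routine Ai14 genotyping generally won't detect the deletion. In a mouse with one reporter copy, finding only the deleted allele supports inheritance, while finding both forms indicates mosaicism. If it has two copies, an inherited deletion also gives both bands, so use flow cytometry on blood, where essentially all leukocytes should be red. If the mouse is Cre-negative, recombination almost certainly traces to a parent.

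Exclude this animal and don't breed from it, since the deleted allele is passed on and needs no Cre. Check both parents for fluorescence and replace the double-positive breeder, if there is one. The safest cross is a Cre-only parent with a homozygous Ai14 parent from a stock that has never carried Cre. If red pups keep appearing, swap which sex supplies Cre and refresh the reporter stock.

The littermates remain usable provided your vehicle controls show their usual low background. From now on, look at every ear punch under the fluorescence scope before assigning mice to experiments. It takes seconds, and it matters especially for other floxed alleles, where the same deletion would be invisible.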